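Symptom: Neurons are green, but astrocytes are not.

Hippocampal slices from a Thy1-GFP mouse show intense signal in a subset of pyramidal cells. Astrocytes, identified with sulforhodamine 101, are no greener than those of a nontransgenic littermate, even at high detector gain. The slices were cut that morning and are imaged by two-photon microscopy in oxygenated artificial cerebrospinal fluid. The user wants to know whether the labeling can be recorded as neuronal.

A hasty diagnosis of hidden astrocytic GFP would cast doubt on a sound observation. That problem arises when aldehyde-fixed brain is stained with anti-GFP. Fixation probably masks epitopes, so expressing astrocytes can look blank beside bright neurons. Such sections should be heated before blocking (0.1 M Tris, pH 8.0, 50 mM glycine, 80°C, 15 minutes) and compared with unheated neighbors.

These slices, however, are alive, and the signal is GFP's own fluorescence. No fixative has touched them and no antibody needs to bind. Heating would kill the tissue and could dim the signal.

Proceed with the ordinary count. Hold laser power and gain constant, sample similar depths, and set the threshold from the nontransgenic littermate. Inspect z-stacks so that a green dendrite crossing an astrocyte is not mistaken for a labeled cell body. Divide the GFP-positive, sulforhodamine-positive cells by all sulforhodamine-positive cells. If the astrocytes remain at background, record detectable expression as neuronal in the region sampled, as expected for this promoter.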